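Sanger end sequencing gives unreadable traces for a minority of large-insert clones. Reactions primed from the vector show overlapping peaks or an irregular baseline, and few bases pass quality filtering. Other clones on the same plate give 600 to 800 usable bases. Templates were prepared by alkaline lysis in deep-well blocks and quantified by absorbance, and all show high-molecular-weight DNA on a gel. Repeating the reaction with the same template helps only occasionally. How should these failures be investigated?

Suspect too little clean template first. Absorbance also counts RNA and host DNA, and a high band on a gel can be chromosomal, so neither check shows how much clone is present.

Start with the raw traces and a restriction digest of several failed and successful preps. Weak signal with faint bands indicates low yield, while a background smear indicates host DNA. Regrow with copy number induction if the vector allows it, lyse gently for under five minutes, and wash the pellet well with 70% ethanol. Aim for roughly 0.5 to 1 microgram per reaction, checked by fluorometry and gel, with 60 to 100 cycles.

Strong, overlapping peaks suggest a mixed well, especially if the read is clean through the vector and doubles at the insert junction. Restreak and prepare two or three single colonies. If a fosmid still gives double reads from both ends, it may carry two inserts and two vector copies, so each primer reads into two different sequences. Check with long reads, keeping the vector in the assembly, before treating its inserts as linked. If the overlap starts immediately and affects only one primer, suspect a second priming site and use another vector primer.

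A clean read that stops abruptly or deteriorates after a repeat points to the insert itself. Try 5% DMSO or 1 M betaine for GC-rich structure.

Also map failures onto the plate, since clustering suggests uneven growth, pipetting or evaporation. For clones that still fail after restreaking and a column prep, whole-clone nanopore sequencing is usually more economical than further repeats.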